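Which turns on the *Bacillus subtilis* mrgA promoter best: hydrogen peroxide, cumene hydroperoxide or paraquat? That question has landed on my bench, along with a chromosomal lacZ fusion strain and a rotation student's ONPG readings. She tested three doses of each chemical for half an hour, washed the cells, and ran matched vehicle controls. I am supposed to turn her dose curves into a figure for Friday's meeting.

A flat curve could mean a quiet promoter, or a busy promoter whose product is being oxidized. Each chemical could hide a different share of the response. Vehicle controls never encounter the oxidant, and washing repairs nothing, so Friday's figure must be labelled provisional.

The real comparison will come from quantitative RT-PCR of mrgA and lacZ in three independent cultures, with enzyme assayed from the same flasks. I'll confirm a stable reference, near-perfect efficiency and clean reactions without reverse transcriptase. Subtracting reference Ct from target Ct gives ΔCt, and 2^(ΔCt vehicle − ΔCt treated) gives the fold I'll rank by.

Each ONPG point must then pass two checks. Ready-made LacZ in reductant-free extract must retain its activity, relative to vehicle, after thirty minutes at that dose. An identically treated operator-deleted fusion must also keep its activity in step with its lacZ message. Her lowest doses may well pass.

I'm tempted to rescue the failures by dividing by the fraction retained in extract, but exposure inside a cell is different. Those doses will rest on RNA alone.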